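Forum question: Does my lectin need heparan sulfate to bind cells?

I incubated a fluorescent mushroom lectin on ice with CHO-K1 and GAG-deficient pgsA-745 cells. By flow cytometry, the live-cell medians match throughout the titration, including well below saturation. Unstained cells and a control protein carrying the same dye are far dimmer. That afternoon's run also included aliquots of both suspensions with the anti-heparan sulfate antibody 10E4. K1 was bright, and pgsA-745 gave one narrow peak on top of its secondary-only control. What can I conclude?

Best answer: Your data support binding that is independent of heparan sulfate (HS) under these conditions.

Matching signals can mislead when a supposedly deficient culture contains cells that make HS. Such cells can be present at low passage and take over within weeks. If a fraction f binds like the parent, the difference in mean signal shrinks to (1 − f) times its true size, so a heavily mixed mutant can look just like K1. Anyone in that position has to isolate a negative clone and repeat the assay.

Your 10E4 tubes rule out that explanation. They came from the suspensions used for binding, were read cell by cell, and showed no positive subpopulation in the mutant. The bright K1 sample shows that the antibody worked. You have no reason to subclone, so finish the ordinary analysis.

1. Gate live single cells consistently in both lines.
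2. At each lectin concentration, subtract that line's unstained median from its stained median.
3. Treat the control protein in the same way and plot it alongside. Its low signal argues against dye sticking or assay background as the source of the match.
4. Subtract the corrected mutant value from the corrected parent value. This estimates the GAG-dependent component, which is near zero here, even below saturation.
5. Report that difference with its uncertainty across your usual independent repeats, and include the antibody histograms you already have.

You could write, "The lectin bound HS-positive and HS-negative cells similarly on ice, indicating that HS is not required at the concentrations tested."

Keep the claim to HS, because that is what the antibody verified. It tells you nothing about other GAGs, sialylated glycans or sulfated lipids, and finding out what the lectin does recognise is a separate experiment.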